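## Sorting on a btl reporter gives a mixture

When Drosophila embryo cells are sorted on a fluorescent breathless (btl) enhancer reporter, the tracheal marker trachealess rises only about twofold over whole embryos. Transcripts from outside the trachea and ventral midline, the enhancer's familiar domains, remain common. This standard tracheal imaging label therefore misleads if you read the sorted profile as tracheal, and a midline control does not account for the other tissues.

## Where the other transcripts may come from

In practical experience, the reporter is also detectable in amnioserosa, lateral ectoderm and endoderm, and sorted cells carry prominent midline and amnioserosa transcripts. One possible cause of the mixture is that the sorter collects these other labelled cells. Carryover of unlabelled or autofluorescent cells could give a similar profile.

## Check a pilot sort

If you need tracheal specificity, run a small replicated sort, setting the fluorescence gate with reporter-free cells. Compare sorted and unsorted cells by qPCR for markers specific to trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. Each must be readily detectable before sorting.

If tracheal markers rise strongly and all others except midline nearly vanish, keep the label and gate, and control for midline signal. Otherwise, treat the sample as a mixture and revise the sort. This check detects impurity without identifying its cause.

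## Change the label and the gate

If the pilot fails, the first thing to try is a more tracheal-specific label, although the gain in purity is unknown. A new label alone may not remove carryover, so also tighten the gate and exclude cell clumps. Repeat the pilot after any change.

## When to keep btl

The problem is established for the direct reporter btl-enh-RFP-moe in pooled stage 11–16 embryos, with one sorting protocol and microarrays of amplified RNA. Sorts using btl-GAL4, other gates or other stages need the same pilot.

A btl reporter remains right for imaging, where shape and position identify trachea, and btl-GAL4 suits a first RNAi screen scored by tube length. If you want a candidate list, keep the btl sort and validate the candidates in trachea. If the profile itself must be tracheal, commit only to a label and gate that pass the pilot.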